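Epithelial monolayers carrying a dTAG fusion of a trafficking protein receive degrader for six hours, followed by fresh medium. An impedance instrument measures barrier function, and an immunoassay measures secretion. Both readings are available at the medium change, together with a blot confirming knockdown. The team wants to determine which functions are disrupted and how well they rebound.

Let protein become low at time a, and let treatment end at P. Clearing degrader and rebuilding sufficient protein take a further time R. The shortage therefore lasts D = P + R − a.

Suppose function i tolerates shortage for a time Lᵢ. Under continuous treatment, it fails at Tᵢ = a + Lᵢ. After a pulse, it can fail if D > Lᵢ. Thus, whenever

P < Tᵢ < P + R,

it looks normal at the medium change yet may deteriorate afterwards. Another function needing less protein could be recovering simultaneously, so the six-hour reading cannot be assumed to be the low point.

The essential measurement is each Tᵢ. Obtain it under continuous degrader over roughly 1–24 hours in equally mature monolayers. Estimate R from washout blots, and check untreated tagged cells against parental cells. Then measure both functions at removal and 24 and 48 hours later against matched vehicle controls.

This simplified model extrapolates from worms. If your blots show rapid protein return, the window for late failure narrows.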